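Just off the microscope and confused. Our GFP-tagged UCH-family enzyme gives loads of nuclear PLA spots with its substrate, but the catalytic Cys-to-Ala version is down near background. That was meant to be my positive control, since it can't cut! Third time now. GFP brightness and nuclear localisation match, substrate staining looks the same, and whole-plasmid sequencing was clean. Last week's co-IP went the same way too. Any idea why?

My best bet is that the mutant is plugged with free ubiquitin. Cys-to-Ala substitutions can greatly tighten ubiquitin binding in deubiquitylases, which would keep your ubiquitylated substrate out and explain both assays.

Run GFP pulldowns of both versions on a 15% gel and blot for ubiquitin, using a 0.2 µm membrane. A strong band near 8.5 kDa with the mutant would support this.

I'd make Cys-to-Ser as the replacement trap, checking its ubiquitin loading too. Cys-to-Arg can block ubiquitin binding in USPs, but would need validating in a UCH and wouldn't be a trap.

If there's no extra ubiquitin, suspect subtle misfolding, which GFP brightness won't reveal, and test binding to a known partner. Meanwhile, use wild type as your positive control, with substrate knockdown to confirm the spots are specific.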